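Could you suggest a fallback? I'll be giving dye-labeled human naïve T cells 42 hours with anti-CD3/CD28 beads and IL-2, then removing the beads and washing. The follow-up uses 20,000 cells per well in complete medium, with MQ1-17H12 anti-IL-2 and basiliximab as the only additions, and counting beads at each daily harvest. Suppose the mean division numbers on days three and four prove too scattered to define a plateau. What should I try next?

Scatter that grows with time spent in deprivation makes me ask how much is left to measure. An intervention meant to stop cells from being driven onward can also starve them of a survival signal, and averages become erratic as the population shrinks. Your antibodies deprive activated T cells of IL-2, so the days that define the plateau will have the fewest live cells. Extra replicates would still be sampling dying cultures.

Try putting IL-2 back while leaving both blockers in: 31.6 U/mL, with MQ1-17H12 at 5 µg/mL and basiliximab at 1 µg/mL. You might expect roughly three times the neutralizable dose to prolong division, but in these cells survival improves while division and the decline of Myc stay essentially unchanged. The reason is unproven.

These amounts come from one laboratory, so run antibodies-only wells alongside. Divide the live count in each generation i by 2^i and add the results to track survival. That total should be higher late in the supplemented wells, with mean division number unchanged wherever both conditions have enough cells. Reduce the dose if the mean climbs.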